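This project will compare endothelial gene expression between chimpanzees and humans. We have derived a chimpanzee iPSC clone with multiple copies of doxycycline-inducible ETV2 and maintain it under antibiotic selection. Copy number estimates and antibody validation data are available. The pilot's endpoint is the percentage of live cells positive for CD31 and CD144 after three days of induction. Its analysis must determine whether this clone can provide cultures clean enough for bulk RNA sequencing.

**Rationale.** Judging the clone in one familiar differentiation medium would confuse its capacity with the effect of that medium. In human cells, the base medium can shift ETV2-driven purity from a minority to nearly all cells. Unsupplemented DMEM/F12 tends to do best, mTeSR somewhat worse and LaSR much worse. Adding insulin is enough to reduce purity. However, the human evidence is limited, findings vary between groups, and transfer to chimpanzee cells cannot be assumed. The pilot must check the ranking directly.

**Conditions.** The primary condition will be plain, insulin-free DMEM/F12. Comparators will be mTeSR, LaSR and DMEM/F12 with insulin. Each will be tested at 100,000, 200,000 and 300,000 cells/cm² in independent differentiations. These densities are deliberately high because cultures lose cells without supplements.

**Induction.** Dissociated cells will attach overnight to Matrigel in mTeSR with ROCK inhibitor. The almost confluent monolayers will then spend three days in their assigned medium with 1 µg/mL doxycycline.

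**Primary analysis.** Day 3 double-positive fractions will be compared between media at each density, with gates set using uninduced cells. We will also report endothelial cells per cell seeded and note colony-like aggregates as signs of incomplete conversion. Purity takes priority, so a condition will not be rejected merely because its total count falls.

**Recovery.** To restore numbers, day 3 cells will move to collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. The insulin restriction ends here. Purity and yield will be reassessed on day 5.

**Decision.** Sequencing will require at least 95% purity, together with cord formation, acetylated LDL uptake and TNF-α-induced ICAM1. We will consider silencing or a species difference only after verifying medium and starting confluence. If no condition qualifies, we will sort.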